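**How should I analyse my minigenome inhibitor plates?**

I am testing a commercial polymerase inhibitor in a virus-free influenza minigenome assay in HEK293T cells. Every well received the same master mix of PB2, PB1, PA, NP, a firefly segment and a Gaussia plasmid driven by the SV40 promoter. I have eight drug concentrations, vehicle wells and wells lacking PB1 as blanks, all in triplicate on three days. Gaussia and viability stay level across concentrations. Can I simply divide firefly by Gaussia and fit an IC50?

Yes, that is the right analysis here.

The ratio needs more care when both luciferases are encoded on viral segments and you change the support plasmids. The segments then compete, and raising polymerase without NP can lower output while the normalised ratio suggests that competition has eased. Your Gaussia is expressed from an SV40 promoter by the host cell, so it does not compete for viral polymerase. Your support plasmid amounts are also identical across the drug series. You can go ahead as usual.

1. Subtract the instrument and medium background from both channels. Confirm that the readings lie within the luminometer's linear range.
2. Calculate Q = firefly / Gaussia for each well. This corrects for differences in transfection between wells.
3. For each plate, average Q in the vehicle wells and in the blanks lacking PB1. These define full activity and no activity, and they should be well separated.
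4. Convert each treated well to percentage activity using 100 × (Q treated − Q blank) / (Q vehicle − Q blank). Always use the controls from the same plate.
5. Average the triplicates at each concentration, keeping the three days separate. Wells from one day are technical replicates, whereas the days are your independent repeats.
6. Plot activity against the logarithm of concentration and fit a four-parameter logistic curve for each day. Check that the concentrations cover the upper and lower plateaus, and extend the range if they do not.
7. Report the geometric mean of the three IC50 values with their spread. State the cell line and exposure time, since the estimate applies to those conditions.

Show the Gaussia and viability readings beside the curve. Their stability supports reading a fall in the ratio as reduced minigenome activity, because general toxicity or a broad loss of expression would be expected to lower them too.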